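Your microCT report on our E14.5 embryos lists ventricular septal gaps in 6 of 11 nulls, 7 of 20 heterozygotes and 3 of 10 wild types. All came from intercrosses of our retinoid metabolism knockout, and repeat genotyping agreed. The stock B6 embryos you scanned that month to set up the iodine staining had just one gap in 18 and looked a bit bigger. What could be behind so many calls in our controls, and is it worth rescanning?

My best bet is that your litters were developmentally younger than the stock embryos. The ventricular septum finishes closing at around E14.5, so a lag of even half a day can leave normal hearts with a gap, and the size difference fits. Mating time, collection hour or strain background could each produce that lag.

Next is an effect of the cross itself. Your wild types also developed in heterozygous mothers and beside mutant littermates, so an altered retinoid supply could slow growth and delay or disrupt septation throughout a litter. The third possibility is overcalling, since iodine shrinkage or weak contrast can make the thin membranous septum look open.

I wouldn't rescan yet, because the same hearts will be just as immature. Instead, stage both sets by digit separation on the existing scans, check whether gaps cluster by litter or staining batch, and have them reread blind, requiring a continuous channel in two planes. If the excess disappears at matched stages, immaturity is the likely explanation, whether from timing or a real delay. Serial H&E sections of a few doubtful hearts will settle whether the gaps are real.

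Put new scans toward E15.5 or preferably E16.5 or later, when a gap is much more likely to be a true defect, and count resorptions. Include concurrent litters from your own colony's wild-type pairs as a separate control, since littermate comparisons hide anything the whole litter shares. If intercross wild types are smaller or have more gaps than these, compare reciprocal heterozygote by wild-type crosses on the same diet, since vitamin A intake can change penetrance. For now, 6 of 11 against 3 of 10 neither establishes nor excludes a null phenotype.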